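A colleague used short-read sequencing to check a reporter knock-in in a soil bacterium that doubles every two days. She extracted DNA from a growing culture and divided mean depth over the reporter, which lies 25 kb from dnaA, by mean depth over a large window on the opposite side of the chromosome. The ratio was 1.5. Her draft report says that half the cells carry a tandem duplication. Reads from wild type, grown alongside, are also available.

This ratio does not establish a duplication. Replicating chromosomes contribute more reads near the origin than near the terminus. Even with a two-day doubling time, one copy can read 1.5, since replication may occupy much of that time. She should divide reporter depth by the depth of unique sequence within about 10 kb, outside the homology arms. She should also measure that flanking sequence against the distant window in wild type, instead of estimating the effect from assumed fork speeds. A local ratio near 1, with similarly raised flanks in both strains, supports one copy.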